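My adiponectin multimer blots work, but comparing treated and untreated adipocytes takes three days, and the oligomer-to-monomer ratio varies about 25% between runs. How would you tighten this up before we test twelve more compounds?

I'd move the screen to paired total and high molecular weight (HMW) adiponectin ELISAs and keep the blot for confirming hits. You'll get HMW/total ratios within a day of collection. Check species compatibility and dilution linearity, then validate with six to eight samples you've already blotted.

Your denominator may explain much of the scatter, since secreted adiponectin is mainly trimers and larger, and the monomer band depends heavily on sample preparation.

- Use one differentiation batch per experiment, with all twelve compounds, matched vehicle and a positive control such as 1 µM rosiglitazone. Repeat across three batches.
- Collect for a fixed 24 hours in serum-free medium, since serum contains adiponectin. Clarify and freeze single-use aliquots.
- Assay in duplicate, normalize to vehicle on the same plate and include a pooled reference, aiming for a CV below 15%.
- Report HMW and total concentrations alongside viability, so that toxicity doesn't pass for a hit.

If kits cost too much or you need hexamers and trimers resolved, use precast gradient gels with unheated, nonreduced samples, fixed wet transfer conditions and fluorescent detection. Quantify each form as a fraction of total lane signal within the linear range, with vehicle and reference on every gel.

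Before starting, run one pooled sample on three separate blots. If those agree, the variation comes from your cultures, and changing assays won't fix it.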